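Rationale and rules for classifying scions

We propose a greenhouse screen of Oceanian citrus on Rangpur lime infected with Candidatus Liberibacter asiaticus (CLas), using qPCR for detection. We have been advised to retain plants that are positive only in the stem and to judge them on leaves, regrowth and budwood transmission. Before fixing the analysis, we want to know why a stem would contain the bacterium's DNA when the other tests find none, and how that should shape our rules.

Several Oceanian genotypes grown this way have positive stems while their leaves and forced regrowth stay negative and their budwood does not transmit. In some hybrids the signal reaches the shoot tip, where it is usually weak. In sweet orange, positive stems go with infected leaves and transmission.

The cause is unsettled. CLas travels in phloem sap, and qPCR detects DNA from living and dead cells alike. Bacteria may arrive from the rootstock and die in the scion, or they may survive in patches of stem in a partly resistant plant. Under either explanation, the following procedure separates these scions from susceptible ones, though it does not prove immunity.

1. We will confirm that each rootstock is infected and carry sweet orange controls through every test.
2. We will extract 0.5 g of midribs or 0.3 g of bark separately and run 16S qPCR on 100 ng of DNA. A Ct up to 34 is positive, between 34 and 36 is suspect, and above 36 is negative.
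3. Leaves will be monitored for 24 months. Any positive stem will be retested with midribs and young flush from the same shoot, alongside susceptible and uninfected controls.
4. To assess transmission, we will graft two apical pieces of 3–5 cm onto healthy sweet orange, tip-prune the recipients at three months, and test 4–6 leaves at 12 and 24 months.
5. Where practical, we will add psyllid acquisition tests or leaf tests on rooted cuttings, allowing for frequent rooting failure in cuttings from declining plants.
6. Regrowth comes last because it costs the canopy. We will cut each scion to 5 cm above the union and test 5–10 new leaves after 30 days.

Reproducibly positive leaves will rule out full resistance. Plants with negative leaves, negative regrowth and no transmission will advance as resistant candidates, whatever their stem Ct.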